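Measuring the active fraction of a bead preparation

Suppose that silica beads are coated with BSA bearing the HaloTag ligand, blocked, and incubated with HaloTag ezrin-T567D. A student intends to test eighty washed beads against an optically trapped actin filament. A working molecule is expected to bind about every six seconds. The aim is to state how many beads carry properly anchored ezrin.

Tallying every binder can overstate this number, because such beads can bind once even without the ligand. The cause and frequency are unsettled. Prepare eighty ligand-free beads with identical blocking, ezrin incubation and washing. The full fusion is essential, since controls lacking it cannot expose adsorbed active protein. Follow every first event for another minute, or about ten binding intervals. If the controls bind once while coupled beads repeat, score only beads with at least two events as active. Because this rule's benefit is unproven, report totals with and without single-event beads.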